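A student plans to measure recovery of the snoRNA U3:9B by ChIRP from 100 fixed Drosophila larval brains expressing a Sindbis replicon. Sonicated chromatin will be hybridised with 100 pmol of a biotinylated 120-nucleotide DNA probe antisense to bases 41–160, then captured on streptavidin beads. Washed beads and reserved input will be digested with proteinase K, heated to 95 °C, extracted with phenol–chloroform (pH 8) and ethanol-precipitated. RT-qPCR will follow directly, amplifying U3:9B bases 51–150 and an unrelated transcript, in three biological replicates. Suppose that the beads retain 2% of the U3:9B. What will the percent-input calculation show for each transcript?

The RNA and the probe both need following to the final tube. Of the U3:9B, 2% stays on the beads and should be recovered about as efficiently as the input RNA. The beads also hold much of the 100 pmol of probe, about 6 × 10¹³ molecules, whether or not it has caught anything. Input reserved before hybridisation contains none.

Proteinase K and heating to 95 °C damage streptavidin and release probe. Phenol–chloroform at pH 8 leaves DNA in the aqueous phase, and ethanol precipitates a 120-mer along with the RNA. No DNase step follows. The amplicon, bases 51–150, lies entirely within the probe's span of 41–160, so one primer copies the probe directly and the other amplifies that copy. Being antisense and single-stranded does not prevent this.

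The amounts decide whether it matters. Roughly 10⁷ cells with 10⁴–10⁵ copies each would supply 10¹¹–10¹² U3:9B molecules, of which 2 × 10⁹ to 2 × 10¹⁰ are captured. Carryover of just 0.003–0.03% of the probe would equal that signal, and 10% would exceed the entire starting RNA roughly six- to sixtyfold. Genomic DNA also survives, but its few copies per cell are minor for such an abundant RNA.

The U3:9B calculation will therefore show far more than 2%, probably an impossible value of hundreds to thousands of percent or more. The unrelated transcript, which the probe cannot template, will sit near zero, making the pull-down look highly specific. Measuring real recovery requires primers whose amplicon lies outside the probe, or shorter probes that leave an amplicon free, together with DNase treatment of both fractions. DNase alone may leave enough probe to interfere, so no-RT reactions and a probe-only mock capture should confirm that the DNA signal is gone.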